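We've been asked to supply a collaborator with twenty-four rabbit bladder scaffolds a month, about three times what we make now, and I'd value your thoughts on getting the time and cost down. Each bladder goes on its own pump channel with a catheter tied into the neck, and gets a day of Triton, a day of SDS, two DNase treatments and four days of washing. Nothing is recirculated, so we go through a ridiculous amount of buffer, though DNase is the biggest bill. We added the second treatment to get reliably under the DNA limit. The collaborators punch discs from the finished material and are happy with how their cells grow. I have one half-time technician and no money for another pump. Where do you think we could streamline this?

I'd try taking the bladders off the pump. Your collaborators only need discs, and rabbit bladder is thin enough to process opened flat with agitation. Run twelve every fortnight on a shaker, starting with about 100 ml per bladder and your present detergent times. That eliminates cannulation and the channel limit.

Sheets should also cut the DNase bill, since each needs only 10 to 20 ml. Your second treatment may be compensating for poor drainage with the neck tied. Rat bladders kept full during perfusion can retain more DNA and lose more collagen and GAG than freely draining ones, though rabbit may differ. Leftover SDS may also be inactivating the first treatment, so move two of your wash days ahead of the enzyme. Then try one treatment at your current concentration, at 37°C and pH 7.5, with about 5 mM magnesium and 1 mM calcium. Price bulk, lower-purity DNase I by activity, too.

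For washing, use two or three changes daily, with buffer made from powder. Shorten it to three days only once residual SDS measurements support that.

Split three or four bladders and compare one DNase treatment with two on matched halves, checking DNA per mg dry weight at the thickest part. Have your collaborators test discs against current stock before switching, with the luminal side marked. If immersion falls short, keep the pump for recirculated detergents and DNase, but cut off each apex so fluid drains without filling the bladder, and check whether one DNase treatment is then enough. Do the long washes in jars. That still frees each channel in less than half the time.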